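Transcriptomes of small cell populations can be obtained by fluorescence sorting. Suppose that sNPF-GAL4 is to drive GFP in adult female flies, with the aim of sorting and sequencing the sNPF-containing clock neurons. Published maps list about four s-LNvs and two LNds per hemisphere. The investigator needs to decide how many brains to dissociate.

Base the yield on counted cells. One sNPF-GAL4 line labels almost none of these neurons in females, even with a strong, antibody-stained reporter, so its fluorescent fraction would consist overwhelmingly of other cells. Cross your stock to 40xUAS-mCD8::GFP and stain about five female brains for GFP, PDF and Timeless, fixing eight hours after lights-off. Bright mushroom bodies confirm the cross and GFP stain. Count GFP within the marker-identified clock neurons, then confirm with your sorting reporter. Size the collection from that count or, if it approaches zero, validate another driver before booking the sorter.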